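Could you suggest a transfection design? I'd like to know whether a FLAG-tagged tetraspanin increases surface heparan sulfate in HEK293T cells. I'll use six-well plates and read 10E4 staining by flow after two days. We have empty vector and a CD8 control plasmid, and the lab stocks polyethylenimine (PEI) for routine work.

Ask first whether the means of delivery touches what you're measuring. When it does, the controls shift, and a test protein that blocks the shift appears to have an effect of its own.

PEI binds heparan sulfate proteoglycans and encourages their internalization. Were your tetraspanin to hinder that, it would stain above both vector and CD8, and you'd report an increase that resting cells never show. This probably happens with ephrin-B1, though the evidence is limited.

Matching PEI across wells therefore won't protect you. Make Lipofectamine your primary method for all three plasmids, add untreated wells, and collect everything together without trypsin. Check that the lipid with empty vector leaves staining at the untreated level, or else switch to electroporation. If you run PEI alongside, a true increase should appear with both reagents and exceed untreated cells. A PEI-only climb back toward untreated levels suggests protection.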